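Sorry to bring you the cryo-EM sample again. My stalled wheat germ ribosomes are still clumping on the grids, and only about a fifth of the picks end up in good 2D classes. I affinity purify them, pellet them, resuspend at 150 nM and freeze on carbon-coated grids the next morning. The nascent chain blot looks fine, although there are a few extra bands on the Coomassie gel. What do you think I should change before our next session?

My best bet is the pelleting, since ribosome pellets rarely disperse completely and an overnight wait gives aggregates time to grow. I'd elute in a small volume, exchange buffer on a spin desalting column if needed, and freeze the same day. Spin at 20,000 g for ten minutes just before freezing, then remeasure A260.

If clumps persist, consider these in order:

- The carbon may be overloaded, because it concentrates ribosomes. Try 50 and 100 nM on freshly glow-discharged grids.
- Exposed nascent chains may stick together. Try 0.05% Nikkol, with about 100 to 150 mM potassium acetate and 5 mM magnesium, provided your stall tolerates it.
- Ribosomes may be queued on one mRNA, giving pairs and short strings. Increase the mRNA input or collect the 80S peak from a 10 to 40% sucrose gradient.

Before the session, split one prep and compare the fresh eluate, resuspended pellet and overnight sample by negative stain at matched concentrations. That shows where clumping starts. If the eluate is already clumped, fall back on the gradient, removing the sucrose before freezing.

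A few extra Coomassie bands are common, and I'd only chase them if they rival the ribosomal proteins. If you must pellet, use a sucrose cushion and let the pellet soften in buffer on ice for 30 minutes before pipetting gently.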